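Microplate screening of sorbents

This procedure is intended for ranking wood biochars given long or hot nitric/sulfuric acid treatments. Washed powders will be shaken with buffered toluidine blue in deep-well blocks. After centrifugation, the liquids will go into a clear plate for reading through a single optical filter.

Most people start by subtracting char-only wells. That removes brown background, but these chars can also red-shift the dye, mimicking uptake.

1. Prepare dye-free supernatants under screening conditions and confirm their pH, to reproduce the assay liquid.
2. Spike a portion of each with known dye, to test readings without solid present.
3. Scan spiked and test wells on a scanning reader, subtracting unspiked liquid, because one filter cannot reveal a shift.
4. Rank only chars whose spikes read correctly and whose measurable bands all match buffered dye in shape and position.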